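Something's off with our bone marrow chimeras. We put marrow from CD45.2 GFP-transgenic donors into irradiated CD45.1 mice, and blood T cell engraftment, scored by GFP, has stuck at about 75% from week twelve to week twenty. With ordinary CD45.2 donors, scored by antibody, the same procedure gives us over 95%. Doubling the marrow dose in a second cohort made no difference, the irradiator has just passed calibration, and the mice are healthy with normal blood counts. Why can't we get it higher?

Your engraftment may well be over 95% already, with about a quarter of the donor T cells not expressing GFP. Many GFP transgenes are variegated or partly silenced in lymphocytes, and you changed the scoring method along with the donor. A stable plateau that ignores marrow dose fits that well.

Stain the next bleed for CD45.1, CD45.2 and CD3, and look at the GFP-negative T cells. Run blood from an untransplanted GFP donor alongside. If the negative cells are CD45.2-positive and CD45.1-negative, they are donor cells, and the donor itself will probably read near 75%. Your chimeras are then fine, and you can score them by antibody. Use fresh, unfixed cells with a viability dye, since fixation and cell damage can both reduce GFP.

If the negative cells are CD45.1-positive, you have surviving host T cells, which resist irradiation better than B cells and granulocytes do. Those lineages should then be almost entirely donor. In future cohorts, deplete host T cells with antibody or use two doses of about 5.5 Gy three to four hours apart, if you currently give less. Host cells persisting across all lineages would suggest a weaker graft, so check the donor line's background.

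Should you need every T cell green for imaging, screen donors beforehand or switch to a uniformly expressing line such as UBC-GFP.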